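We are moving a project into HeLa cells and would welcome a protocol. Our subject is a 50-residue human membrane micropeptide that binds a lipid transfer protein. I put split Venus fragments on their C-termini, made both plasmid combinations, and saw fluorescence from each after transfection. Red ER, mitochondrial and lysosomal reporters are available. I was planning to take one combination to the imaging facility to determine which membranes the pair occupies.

Take both combinations to the facility and image each with all three reporters, then vary the tagged end and the DNA dose. Both Venus fragments are heavier than your micropeptide. Either could hide the residues that deliver it to a membrane, so two successful transfections may yield two different maps. Picking the lighter tag does not remove that risk.

1. Set up six dishes, one per combination and reporter, with additional dishes for a nonbinding partner and single-color controls. View them in the same session. Give this comparison first claim on your microscope time.

2. Use equal amounts of the two plasmids at the lowest dose that gives a usable signal, and image live. Increase the dose stepwise, watching for new compartments or clumps. You will have to establish the suitable range for these constructs.

3. Perform three independent transfections, keeping each combination's scores apart. In roughly ten regions, measure Pearson correlation and thresholded Manders overlap, with Costes randomization to assess chance agreement. Use time series to tell lasting association from brief encounters, and line scans to see whether Venus surrounds a mitochondrial matrix reporter, suggesting the outer membrane.

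4. Rebuild the micropeptide with N-terminal fragments and repeat the panel. Note any positively charged residues next to its membrane span as a possible sorting signal. Include a Golgi reporter if fluorescence is left unaccounted for.

5. Transfect each protein singly as a whole-Venus fusion. Locations unique to coexpression suggest recruitment, with the caveat that complementation can lock partners together.

6. Where versions conflict, present every outcome. Alter the candidate signal while labeling the other end, and ask whether the same membrane loses fluorescence, as masking would predict. Seek support from immunostaining of untagged micropeptide.

This advice rests on limited plant evidence, so let these comparisons show how much it matters in your cells.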